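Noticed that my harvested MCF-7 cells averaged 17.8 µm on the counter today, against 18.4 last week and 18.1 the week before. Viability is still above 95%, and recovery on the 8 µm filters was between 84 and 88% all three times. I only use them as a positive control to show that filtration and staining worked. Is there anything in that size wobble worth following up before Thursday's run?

No, there is nothing to follow up, so go ahead on Thursday. A spread of 0.6 µm is about 3% of the mean, which is ordinary for MCF-7 and easily explained by small differences in confluence, time in suspension or counter focus.

The cells are still more than twice the pore diameter, and your steady recovery and high viability show that they are doing their job as a positive control. Just harvest them as usual, with a quick look to confirm a single-cell suspension before spiking.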